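A marker earns its reputation in a few settings, and elsewhere it may label things nobody checked. Researchers map the silencing complex HUSH through its subunit MPP8, for example, but MPP8 also occupies DNA with another partner. They need a second subunit, TASOR, to tell when HUSH has really left. I thought of this on reading your proposal.

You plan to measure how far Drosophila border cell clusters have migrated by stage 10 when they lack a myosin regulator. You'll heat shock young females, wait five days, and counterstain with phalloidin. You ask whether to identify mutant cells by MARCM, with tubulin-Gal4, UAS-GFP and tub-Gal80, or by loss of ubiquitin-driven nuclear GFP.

Your first choice relies on an indirect sign being exclusive in these particular cells, and any exceptions would be silently pooled with the mutants. Just as MPP8 can appear without HUSH, green might appear without homozygosity. Normal clusters arriving on time would then persuade you that the gene hardly matters.

Follicle cells with actin-Gal4 can leak GFP from stage 6, probably because Gal80 is swamped. That isn't established for your driver, and you would need matched flies lacking FLP to find out. As you can't score migration earlier, I would take the ubiquitin marker. Rough dissection can remove GFP from apparently healthy cells, so separate the ovarioles with needles and keep pipettes away until they're fixed. Exclude patches with condensed DNA and diffuse nuclear signal, and search identically treated, clone-free ovaries for imitation clones.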